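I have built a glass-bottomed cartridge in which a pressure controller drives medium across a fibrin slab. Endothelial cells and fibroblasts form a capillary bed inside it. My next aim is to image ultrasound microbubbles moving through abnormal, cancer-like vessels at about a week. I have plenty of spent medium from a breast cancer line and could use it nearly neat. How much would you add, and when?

Use roughly one-third spent medium, starting 48 hours after casting, and accept a dose only if the bed still perfuses. Richer mixtures push tumour markers higher, but by one-half the architecture is often too deranged for dependable flow. A pressure controller will not stop that remodelling.

Clear the spent medium of debris and dilute it with twice its volume of fresh medium. Leave supplemental VEGF and FGF out from 24 hours onward, since the recommendation comes from that regimen, and keep everything else at normal final strength. Set interstitial flow to a few micrometres per second, switch direction daily, and refresh the medium every two days. Near 168 hours, send 70 kDa dextran through ahead of any bubbles.

Your line may differ in potency, and the threshold is only a qualitative guide. Build a few cartridges at lower fractions and some with matched, unspent medium. Also test uninterrupted VEGF and FGF with and without conditioning, as normal beds can open under it. Settle on tortuous vessels that fill every time.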